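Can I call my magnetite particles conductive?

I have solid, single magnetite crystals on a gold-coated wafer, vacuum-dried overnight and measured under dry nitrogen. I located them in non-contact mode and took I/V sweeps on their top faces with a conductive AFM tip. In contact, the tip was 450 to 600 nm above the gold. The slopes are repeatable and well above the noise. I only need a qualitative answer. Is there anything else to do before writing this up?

Current can leak from a tip to a conductive substrate across as much as about 20 nm, making a small insulating particle look conductive. At such heights, you would need insulating and conducting reference particles to find where the two become distinguishable.

Your tip was at least 450 nm above the gold, more than twenty times that distance. That short-range leakage cannot reasonably explain your curves, so the ordinary reading is right and you can finish as usual.

1. Tabulate h = z(tip in contact) − z(substrate) for every sweep. You already have these values, and they describe the actual gap better than a nominal crystal diameter does.

2. Record about 100 sweeps on bare gold with the same settings, if you have not done so. These show the highest conductance your setup can measure. A crystal that matches them has simply reached that ceiling.

3. Fit G = dI/dV near zero bias for each crystal sweep, and compare it with the noise.

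4. Match each point to its topography image, so readers can see that it came from one solid crystal. Loose piles can give falsely low currents through poor contacts, but your crystals are continuous.

5. Report that the crystals conduct under your dry conditions, giving the heights, slopes and settings. Do not turn the slopes into an absolute conductivity or use them to name the charge carriers.

The reach of leakage is not consistent between labs, and on some setups it is only a few nanometres. Check yours with references such as vaterite and gold if you later move to crystals a few tens of nanometres tall or smaller. Your present conclusion does not need to wait for that calibration.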